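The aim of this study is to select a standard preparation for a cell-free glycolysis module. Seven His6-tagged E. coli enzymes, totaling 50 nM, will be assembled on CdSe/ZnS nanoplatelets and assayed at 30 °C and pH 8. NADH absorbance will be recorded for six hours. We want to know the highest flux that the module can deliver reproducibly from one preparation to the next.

Assembly order will be the primary factor. In this system, adding enzymes in pathway order gives higher flux than premixing, and reverse order gives lower flux, so assaying only a premix could understate the module's capacity. Because results differ between laboratories, we will estimate the gain locally.

Two influential settings will be fixed beforehand. Enzyme ratios will come from a simulation using kinetic constants measured on the particles, a step that can nearly double output. Nanoplatelets will be titrated around 1.25 nM at constant enzyme, because excess particles depress flux and the optimum may shift with enzyme concentration.

The default arm will start with buffer and all the nanoplatelets. Enzymes will follow from first to last, each with gentle mixing and a 10-minute wait. A second arm will reverse that sequence, and a third will use premixed enzymes. A fourth will follow pathway order with one seventh of the particles before each enzyme, an approach known to help with 4 nm quantum dots. Each arm will comprise three independent preparations with matched amounts, and a particle-free control will run alongside.

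All samples will receive a final 3-hour incubation at 4 °C in the dark before substrate and cofactors are added. Readings will be taken each minute after 3 seconds of mixing, since vigorous agitation reduces flux.

Flux will be calculated as the slope of NADH concentration over a time window common to all arms. Replicate wells will be averaged within each preparation, and we will report each arm's mean, standard deviation and ratio to the premix.

The contrast with premixing will be interpreted as a comparison of whole procedures, since timing, mixing and particle addition also change. The forward and reverse arms take equally long, so timing alone cannot explain a difference between them.

The best ordered procedure will become the standard if it exceeds the premix by more than the variation between preparations. Otherwise, we will standardize on the simpler premix.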